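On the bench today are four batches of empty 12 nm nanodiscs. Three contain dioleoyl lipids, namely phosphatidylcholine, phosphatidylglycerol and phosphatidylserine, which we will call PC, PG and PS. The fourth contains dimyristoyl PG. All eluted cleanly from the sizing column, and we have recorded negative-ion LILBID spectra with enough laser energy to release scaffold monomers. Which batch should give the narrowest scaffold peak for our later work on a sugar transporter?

Pick the fourth. Voting for PC is tempting, since PG and PS seem better equipped to grip a protein through charge and hydrogen bonds. That equipment buys no extra retention here. Group the samples by tails, and expect the dioleoyl trio to tie. Short saturated PG leaves around half their load, although PC with those same short tails would remain heavily attached. A smaller scaffold would shed a few more. These are rough expectations from limited evidence, so confirm them by comparing replicate peak widths at identical laser settings.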